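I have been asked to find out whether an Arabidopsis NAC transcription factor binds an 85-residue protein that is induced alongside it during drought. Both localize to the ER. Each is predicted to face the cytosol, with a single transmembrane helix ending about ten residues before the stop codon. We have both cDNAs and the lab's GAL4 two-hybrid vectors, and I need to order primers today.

My instinct is to clone just the soluble parts, since the reporters are nuclear. But these are tail-anchored proteins, and the anchors may form the binding surface or position the partners, so cutting them off could erase the signal. Intact ER proteins like these can interact selectively in this assay.

My primary constructs will therefore be full-length, through the native stop, with GAL4 domains at the N-terminus, in both orientations. Alongside them I'll test versions ending before the helix, empty vectors and an unrelated ER tail-anchored protein. Anchor dependence has only narrow supporting evidence, so this comparison will check it for my pair.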